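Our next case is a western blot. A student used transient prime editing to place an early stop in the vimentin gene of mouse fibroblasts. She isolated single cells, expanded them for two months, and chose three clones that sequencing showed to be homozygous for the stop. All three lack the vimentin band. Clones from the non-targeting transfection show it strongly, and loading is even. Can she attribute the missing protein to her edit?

Yes, she can. Think about when a comparison with a non-targeting guide misleads us. In freshly transfected cells, the editor is still visiting its target, and its nickase can reduce protein somewhat without writing an edit, even with normal mRNA levels. Anyone converting that reduction into percent editing is likely to overshoot. For those cells, you would run the pegRNA with a nickase missing the reverse transcriptase and get your efficiency from sequence reads.

Now look at her timeline. Delivery was transient, and these cultures grew from single cells over two months. The editor is gone, so it is no longer there to hold expression down. Nor is she inferring a genotype from a band, since she has already read the DNA and found the stop on every allele.

So she reads the blot as anyone would. She checks the loading control, compares edited and control lanes, and reports three homozygous knockout clones with no vimentin detectable by that antibody. A nickase-only lane is unnecessary, and she can move on to studying the cells.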